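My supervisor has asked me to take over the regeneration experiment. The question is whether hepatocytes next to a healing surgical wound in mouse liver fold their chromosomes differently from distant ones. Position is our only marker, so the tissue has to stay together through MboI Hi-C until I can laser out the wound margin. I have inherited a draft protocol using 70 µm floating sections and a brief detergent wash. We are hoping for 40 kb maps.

What has to work first is the restriction digest, and the draft is built around handling instead. At 70 µm I should expect intact sections full of poorly cut chromatin, even with enzyme reaching both faces. I am changing the thickness to 8–10 µm.

Will they fall apart? They shouldn't if I fix correctly, which means small blocks, 1% paraformaldehyde, 17°C and 4 h, with glycine to stop it. I mustn't toughen them for days in 4%, since even micrococcal nuclease fails then. I'll use that enzyme's nucleosome ladder to judge fixation and nothing else, as it would happily digest a section too thick for MboI.

For cutting, I'll fill the bath with ice-cold PBS and begin at 0.75 mm amplitude and 0.5 mm/s. The brief wash goes too. In its place I'm writing 20 min of lysis on ice with 0.2% Tween-20, an hour at 65°C in 1.2% SDS, and 15 min at 37°C in 1% Triton X-100. MboI then gets a night at 37°C. The next day holds 2 h of biotin fill-in at 37°C and 8 h of ligation at 25°C, so staining and dissection will have to wait until after that.

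I can't assume wound tissue matches ordinary liver, and the 10 µm figure has only a narrow base of gel evidence. Before using real samples, I'll try MboI on 10, 20 and 40 µm sections. I'm looking for DNA that smears downward when cut and tightens into a high band when ligated. Later, valid pairs should make up around two thirds or more of the deduplicated library, mostly within chromosomes.

The price is laser time. Our resolution calls for about 1,500 diploid equivalents, which at 6 pg each is 9 ng. With nuclei cut roughly in half, I need some 3,000 profiles per region, so I'll pool the margin across serial sections.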